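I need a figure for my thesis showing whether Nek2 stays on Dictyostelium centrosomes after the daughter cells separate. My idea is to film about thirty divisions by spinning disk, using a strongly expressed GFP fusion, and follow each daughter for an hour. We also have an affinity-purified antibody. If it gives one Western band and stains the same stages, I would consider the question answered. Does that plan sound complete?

Film a knock-in instead. In Dictyostelium, overexpressed Nek2 stays at centrosomes all cycle, while the knock-in is detectable there only around mitosis. A single-band antibody can stain permanently too, though that rests on one Nek2 antibody, so agreement would not establish native timing.

Insert mNeonGreen just before the endogenous stop codon in cells expressing mScarlet-α-tubulin, keeping the gene's own promoter. If it is dim, use tandem Neon and leave expression alone. Follow your thirty divisions in that line, and plot when the signal becomes undetectable, counting from microtubule breakdown.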